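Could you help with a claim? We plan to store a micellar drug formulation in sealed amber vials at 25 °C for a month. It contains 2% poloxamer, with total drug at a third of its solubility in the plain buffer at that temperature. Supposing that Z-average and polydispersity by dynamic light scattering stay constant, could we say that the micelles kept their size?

Yes, although you are summarising many particles in one average, and an unchanged majority can conceal a minority that has changed greatly. Concentrated drug nanosuspensions can grow micron-sized needles behind a steady Z-average, probably because the few needles settle or escape sampling. They need microscopy before any stability claim.

That hidden population has to come from somewhere, however. Crystals grow only from a supersaturated solution, and yours would be well below saturation even if the micelles released all their drug. Measure replicate vials at the start and end, at the same temperature and concentration, and report the steady readings as evidence that micelle size was maintained.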